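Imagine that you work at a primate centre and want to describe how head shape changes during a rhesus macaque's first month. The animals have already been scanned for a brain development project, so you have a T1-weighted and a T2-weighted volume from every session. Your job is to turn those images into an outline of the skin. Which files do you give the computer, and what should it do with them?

Start with just T1. Pick the threshold that maximises w0 × w1 × (m0 − m1)², the two voxel fractions multiplied by the squared gap between their mean intensities. Fill the mask in three planes and keep its edge. Why not hand Betsurf both images? In human newborns, adding T2 can roughly double scalp error, and even T1-only Betsurf tends to make bigger isolated mistakes than thresholding. That evidence is slim and may not carry over to monkeys, so trace several heads yourself and compare the worst misses as well as the averages.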